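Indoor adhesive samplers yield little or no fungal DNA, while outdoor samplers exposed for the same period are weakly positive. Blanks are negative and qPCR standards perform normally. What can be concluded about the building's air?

Very little can be concluded yet, and the results don't show that the air is clean. Lower levels indoors are plausible, but outdoor air is usually rich in fungi, so weak positives there suggest poor collection, poor DNA recovery or inhibition. Blanks and standards test none of these.

Spike unused samplers with a known spore count and compare them with the same spores extracted directly. If recovery is low, bead beat the film itself, provided its adhesive stays intact. Soaking it in ethanol or acetone and extracting the dried residue can lose the entire signal. Check inhibition with an internal control or a tenfold dilution.

If both checks pass, the results support lower deposition indoors during that period, though passive samplers miss many small spores and don't measure concentration. For that, pump a known air volume through filters indoors and outdoors simultaneously. If mould is suspected, inspect for moisture regardless.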